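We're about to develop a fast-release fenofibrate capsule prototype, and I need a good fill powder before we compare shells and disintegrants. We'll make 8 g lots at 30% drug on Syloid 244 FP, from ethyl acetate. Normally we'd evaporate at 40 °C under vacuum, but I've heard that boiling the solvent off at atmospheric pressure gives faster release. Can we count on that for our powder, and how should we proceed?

Yes. For that drug, silica, loading and batch size, atmospheric boiling gives markedly faster release, even though the mechanism is unresolved. Your normal process would typically sacrifice about 25 percentage points before you had filled a capsule.

Suspend 5.6 g Syloid in 100 mL ethyl acetate containing 2.4 g dissolved fenofibrate. Evaporate with the vent open at 77 °C and 50 rpm, giving it up to half an hour. When you see no more liquid, dry below 10 mbar for another half hour. Use that powder for all your shell and disintegrant comparisons.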